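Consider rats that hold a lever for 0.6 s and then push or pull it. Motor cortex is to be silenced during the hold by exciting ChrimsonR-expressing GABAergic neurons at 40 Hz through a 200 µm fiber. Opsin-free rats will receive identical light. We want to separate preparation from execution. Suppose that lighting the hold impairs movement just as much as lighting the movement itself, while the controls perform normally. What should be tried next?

Heating is the usual suspect, but the opsin-free rats would be warmed too, and they are unaffected.

Notice instead that the design compares two adjoining periods and defines each by when the treatment is applied. This works only if the effect stops with the treatment. A driven circuit can recover much more slowly than its individual components, and then an intervention in the first period acts in both.

Here the first period is the hold. If cortex is still suppressed when the rat moves, both conditions disturb execution, and their similarity would be wrongly read as showing that preparation matters just as much. In mouse secondary motor cortex, fast ChrimsonR trains can leave inhibition well beyond channel and GABA-A decay times, for unknown reasons, while 10 Hz can silence completely. In rats this is only a suspicion, which a recording can settle.

The next experiment is therefore a calibration in awake rats with the same expression time. Place the fiber 200–300 µm above an electrode, and begin with 2 ms pulses of 635 nm light at 2 mW. Test 5, 10, 20 and 40 Hz about 20 times each, recording 4 s of baseline, a 0.6 s train and several seconds of recovery. Repeat the behavior at the lowest rate that suppresses firing almost completely, provided that recovery takes only a small part of the movement period. Calibrate any further region afresh, since even in mice the superior colliculus needs about 20 Hz.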